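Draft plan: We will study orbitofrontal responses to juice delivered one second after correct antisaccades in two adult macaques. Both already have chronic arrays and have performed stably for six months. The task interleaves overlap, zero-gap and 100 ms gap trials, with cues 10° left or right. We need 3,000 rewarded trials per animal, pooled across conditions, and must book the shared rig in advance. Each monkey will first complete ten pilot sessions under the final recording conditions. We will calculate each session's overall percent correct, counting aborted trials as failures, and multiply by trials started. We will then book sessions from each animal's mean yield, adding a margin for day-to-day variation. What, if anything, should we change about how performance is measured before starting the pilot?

The number you need for booking is rewarded trials per session. Your percent correct divides correct trials by all trials started, including aborts. Multiplying by trials started simply returns the number correct, and since each correct trial earns juice, that is the right quantity.

An overall percentage is easiest to interpret when trials are alike, and yours are not. Removing the fixation point early tends to encourage reflexive glances toward the cue, so gap trials may produce more errors than overlap trials. A monkey may also favour one side. Those differences would matter if you needed a quota in each condition or were measuring inhibitory control. Your target is pooled, however, and the pilot uses the final mixture, so the harder trials already carry their proper weight.

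Counting aborts as failures mixes disengagement with mistakes, but neither earns juice, so separating them would not alter the booking. Likewise, an anticipatory saccade that happens to go the right way might flatter a measure of skill, but if the task rewards it, it still counts toward your stated target.

Next, ask whether ten sessions can predict the later ones. Projecting from a mean would be doubtful in animals still learning or adjusting to new equipment. These monkeys have been stable for six months, already have their arrays, and will be piloted under the recording conditions. Fatigue and satiety within a day are captured in the whole-session totals, and separate estimates allow for one animal working harder than the other.

What remains is ordinary variation between days, which the pilot will show and your margin is meant to absorb. Because trials accumulate across sessions, good and poor days should also partly cancel.

I would leave the performance measure unchanged and start the pilot. For each monkey, divide 3,000 by its mean rewarded trials per session, add the planned margin using the observed variation, and round up. I am highly confident that this measures what you need, and reasonably confident that the resulting booking will suffice.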